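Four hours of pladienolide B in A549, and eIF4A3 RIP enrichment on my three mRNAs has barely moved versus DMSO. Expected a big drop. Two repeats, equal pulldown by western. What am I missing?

Most likely you are measuring mRNA spliced before treatment. Pladienolide B blocks new EJC deposition but does not remove existing complexes. I would consider these in order:

1. Older mRNPs dominate, especially for stable, poorly translated or nuclear transcripts. Check input Cqs too, since parallel losses in IP and input leave enrichment unchanged. Try a 2, 4 and 8 hour course, or isolate new RNA with a 4sU pulse after drug addition.
2. The drug isn't working. Test this first by measuring DNAJB1 or RIOK3 intron retention in your existing inputs. If it hasn't risen, use fresh drug at 100 nM.
3. The signal is background or binding after lysis. Compare the same amplicons in IgG, and try 300 mM NaCl washes if recovery approaches the specific IP's. Intronless mRNAs can bind eIF4A3 weakly, though this varies with transcript and protocol, so check yours against IgG before treating one as background.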